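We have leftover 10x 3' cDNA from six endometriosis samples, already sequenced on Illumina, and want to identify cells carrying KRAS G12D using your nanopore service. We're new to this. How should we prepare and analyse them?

I'd use targeted KRAS amplification that retains the cell barcode and UMI, since untargeted sequencing gives little coverage.

- Check that you have unfragmented, amplified cDNA, and run a Bioanalyzer trace.
- Amplify about 10 ng with a high-fidelity polymerase, a partial Read 1 primer and a KRAS primer upstream of codon 12. Start around 20 cycles, allowing extension time for 5 kb, and nest if needed.
- Include a no-template control and ideally KRAS wild-type cDNA. Confirm submission amounts before sending samples separately for barcoding.
- Match barcodes to Cell Ranger, align with minimap2 and call a consensus per UMI. G12D appears as C>T on the genome.
- These calls can still overcount mutants, so also make a strict set requiring each barcode and UMI pair to appear in your Illumina KRAS reads. This loses real molecules too, so use it to identify mutant cell types, and the full set only to compare expression within them.

Pilot one sample, because KRAS's long 3' UTR limits recovery, and try hybrid capture if PCR struggles. Expect mutants among epithelial cells, but wild-type reads alone don't exclude a heterozygous mutation.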